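Microscopy of skin scrapings is meant to confirm scabies by finding mites, eggs or droppings. However, blades chop mites and hatching breaks eggs. A reader looking for whole specimens can dismiss the pieces and call an infested sample negative.

Enzyme digestion identifies a sugar chain's last unit by removing it. Bovine testis galactosidase fails on zebrafish chains whose final galactose sits on another galactose, so that sugar goes unrecorded. In both cases, an unfamiliar form is scored as nothing.

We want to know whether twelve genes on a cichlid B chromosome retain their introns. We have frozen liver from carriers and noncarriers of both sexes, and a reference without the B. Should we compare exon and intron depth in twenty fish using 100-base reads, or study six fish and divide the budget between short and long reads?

Depth also depends on recognition, so sequence that departs from the expected form can vanish from the count.

| Detector | Expected form | Overlooked form |
|---|---|---|
| Slide reader | Whole mite | Fragment |
| Enzyme | Ordinary chain end | Galactose cap |
| Short-read aligner | Reference-like intron | Divergent intron |

With short reads alone, a complete copy with conserved exons and divergent introns could look like a retrocopy in every carrier. Unlike mite fragments, those introns cannot be recovered just by inspecting the same coverage plot more carefully.

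Choose the second design, since excess confined to exons fits either structure.

- Align carrier and noncarrier long reads genomically. Extra coverage across exons and introns, with variants concentrated in introns, indicates a complete duplicate.
- Do not reject a retrocopy because this pass shows no excess. Standard settings can miss it.
- Separately run candidate reads, including clipped and unmapped ones, through splice-aware GMAP. Direct exon joins support a retrocopy.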